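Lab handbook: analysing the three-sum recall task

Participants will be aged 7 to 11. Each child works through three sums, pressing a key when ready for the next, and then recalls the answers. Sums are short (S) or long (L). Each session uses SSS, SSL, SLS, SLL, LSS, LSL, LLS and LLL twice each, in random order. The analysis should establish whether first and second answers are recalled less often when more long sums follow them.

1. Check the share of long-sum answers in each delay condition. Children recall those answers less well, and when every list has the same mix of lengths, they cluster at short delays and can hide forgetting. Our schedule contains all eight patterns equally often. At either position, half the answers therefore come from long sums, whatever follows.

2. Mark recall against the answer the child gave. This keeps arithmetic slips from being counted as memory failures.

3. Group first answers by whether zero, one or two long sums follow, and second answers by whether zero or one follows. Keeping the positions apart stops serial position from entering the comparison.

4. Calculate each child's proportion recalled in each group, pooling long-sum and short-sum answers. No correction for own length is needed, because the groups are already balanced on it.

5. Compare those proportions directly within each position, and report the drop in recall as the effect of longer later processing.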